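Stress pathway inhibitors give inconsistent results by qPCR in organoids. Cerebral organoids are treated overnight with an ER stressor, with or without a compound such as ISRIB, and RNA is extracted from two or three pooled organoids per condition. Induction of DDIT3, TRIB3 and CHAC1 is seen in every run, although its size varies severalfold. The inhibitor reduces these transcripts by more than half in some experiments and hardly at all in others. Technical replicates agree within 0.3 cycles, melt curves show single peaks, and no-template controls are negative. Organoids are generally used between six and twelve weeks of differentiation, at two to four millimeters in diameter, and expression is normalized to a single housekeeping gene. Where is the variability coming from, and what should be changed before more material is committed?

Most of the variability probably comes from the organoids themselves. Six to twelve weeks spans large changes in cell composition, and at two to four millimeters the cores are hypoxic, nutrient-starved and often necrotic, which induces these same genes. Pooling two or three cannot average that out. The technical controls argue against the qPCR itself, although they do not validate the normalizer.

Next comes stress intensity. ISRIB suppresses moderate signaling but fails when eIF2α phosphorylation is high, so differences in size, drug penetration and basal stress can move a run across that threshold. Overnight exposure adds cell death and secondary responses. Finally, a single reference gene may shift with both stress and maturation.

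Start with the existing cDNA. Test several references, such as TBP, RPLP0, PPIA and YWHAZ, and normalize to the geometric mean of the most stable two or three. Add CA9 or BNIP3 for hypoxia, SOX2 and DCX for composition, and spliced XBP1 as a measure of ER stress that ISRIB should not suppress. Plot inhibition against these, age, size and batch. Inspect vehicle ΔCt values too, since a high baseline alone shrinks fold induction. If renormalizing removes the scatter, the reference was responsible, whereas poor inhibition in the most stressed samples suggests saturation.

Then run one small pilot using organoids within a week of each other in age and closely matched in diameter, ideally two millimeters or less. Try three stressor doses, such as 30, 100 and 300 nM thapsigargin, for six hours, with and without 200 to 500 nM ISRIB added an hour earlier. Include vehicle, ISRIB alone and a PERK inhibitor control, and choose the lowest dose giving solid induction.

For the main study, extract four to six organoids individually per condition across at least three differentiations, with every condition in each batch and batch as the unit of replication. If the scatter persists, switch to sliced organoids or dissociated cultures, which even out oxygen and drug access.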